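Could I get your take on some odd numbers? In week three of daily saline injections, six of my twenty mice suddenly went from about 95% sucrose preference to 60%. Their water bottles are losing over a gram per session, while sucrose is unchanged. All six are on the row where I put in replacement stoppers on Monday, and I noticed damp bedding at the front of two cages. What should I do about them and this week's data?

The replacement stoppers are almost certainly leaking, so that spilled water is being counted as drinking. Swap them all today for the original type, change the damp bedding, and check that the six are well hydrated and holding their weight. Confirm the fault by hanging the suspect bottles on empty cages for one session beside good ones.

Keep the mice in the study. Mark water and preference values since Monday as missing for every cage with a replacement stopper, including any that look normal, and record why. Don't subtract an estimated leak, because drip rates vary too much. Sucrose intake remains usable if those bottles kept their old stoppers.

Preference should return to about 95% within a session or two. If a mouse still shows high water intake from a proven bottle, ask the vet to look.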